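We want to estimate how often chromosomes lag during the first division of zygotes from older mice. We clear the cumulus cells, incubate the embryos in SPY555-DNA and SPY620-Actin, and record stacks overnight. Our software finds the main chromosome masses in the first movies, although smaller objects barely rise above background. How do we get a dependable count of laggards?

A laggard's signal scales roughly with bound dye multiplied by illumination, so weak labeling means missed events. Extra light can itself disturb division, so improve labeling first. Although these dyes are small, removing the zona pellucida reportedly strengthens labeling greatly.

Therefore, hold zygotes in acid Tyrode's just until the zona dissolves, wash immediately through KSOM, and then stain. More bound dye could saturate your old settings, so choose exposure afresh on zona-free embryos before counting. The gain is unquantified; check it by imaging intact and stripped siblings at identical, unsaturated settings.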